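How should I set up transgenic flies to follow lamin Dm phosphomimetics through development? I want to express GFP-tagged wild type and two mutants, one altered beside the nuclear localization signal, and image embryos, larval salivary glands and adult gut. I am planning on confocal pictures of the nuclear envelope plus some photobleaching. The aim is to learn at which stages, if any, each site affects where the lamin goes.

Most people would first check the intact protein for a rim and normal recovery after bleaching. Those checks can miss a residue that matters. In human cells, a working CaaX farnesylation motif covers much of the defect of a fly lamin phosphomimetic beside the localization signal. The mutant reaches the rim and is mainly nuclear, yet becomes predominantly cytoplasmic when CaaX is disabled, while wild type still gets in. The intact mutant is also reported to have normal mobility in fly cells.

Nobody should assume that the same unmasking occurs in flies, where it has not been established, so build the test into your lines.

1. Make wild type and both mutants with working and disabled CaaX, giving six lines. Use one landing site, tag and driver.
2. Compare all six within the same cell type and stage, so that tissue differences cannot pass for construct differences.
3. Image whole cells with a nuclear marker, and record cytoplasmic signal as well as rims. As a starting recipe, score about 200 cells per line and stage, across several animals. Call a cell nuclear or cytoplasmic when at least 75% of its signal lies there, and mixed otherwise.
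4. Match expression levels, and watch for loss of bright cells, which could bias later stages.
5. Bleach the rim, nucleoplasm and cytoplasm separately, and compare only the same compartment between lines.
6. Measure each mutant against the wild type with the same CaaX status. Disabling the motif weakens rim targeting even without your substitution.
7. Compare the two gaps. One that is present only, or is much larger, without CaaX indicates CaaX-dependent masking, though it cannot tell you whether import or retention is affected.

Carry both backgrounds forward where you find masking, and use the intact lines elsewhere. List a stage as showing no detected effect only when the mutant matches its wild type in both.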